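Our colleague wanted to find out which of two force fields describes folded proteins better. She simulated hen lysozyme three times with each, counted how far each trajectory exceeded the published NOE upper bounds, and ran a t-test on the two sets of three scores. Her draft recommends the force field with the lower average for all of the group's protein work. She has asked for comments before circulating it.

An NOE reports an average over many molecules, so runs that visit different conformations can each violate a bound that they satisfy together. She should therefore combine her equal-length runs before scoring. For each restraint, calculate R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. Use p = 3 for windows up to roughly the tumbling time and p = 6 for much longer ones. Then average max(0, R − upper bound) over all restraints.

Next, she should read through the worst violations. If they share a residue, a misassignment could be deciding her comparison. Any justified correction applies to both force fields, with results shown before and after.

Even then, her conclusion concerns lysozyme alone. Her error bars omit differences between proteins, which can exceed those between force fields. A general recommendation needs dozens of proteins, further metrics such as J-couplings and hydrogen bonds, and a mixed-effects model with force field fixed and protein random. For now, she can report which ensemble fits lysozyme better and whether that survives dropping each replicate.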